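A swab tube is meant to deliver nasal RNA intact for testing. Nasal fluid, however, carries enzymes that attack RNA in transit, and treatment at the laboratory cannot undo that damage. RNA collected straight into proteinase K solution keeps for days, probably because the protease destroys those enzymes.

Frozen plasma also changes while it waits. Over months at −80°C, apolipoprotein F detaches from the lipoprotein particles that carry it, so the bound amount is underestimated. The mechanisms differ, but in neither case does collecting a sample fix its composition.

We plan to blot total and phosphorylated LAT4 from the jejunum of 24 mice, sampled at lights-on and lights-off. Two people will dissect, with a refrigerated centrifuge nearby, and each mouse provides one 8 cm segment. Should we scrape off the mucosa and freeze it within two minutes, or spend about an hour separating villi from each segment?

The choice determines what accompanies the target into the tube, and anything reactive that comes along can keep working. Like RNA in nasal fluid, LAT4 has destructive neighbours: scraping probably breaks cells and mixes them with mucus and digestive proteases. Full-length protein would be undercounted, and the day–night comparison could be lost. As with plasma, a frozen sample need not represent the original, although here the damage may precede freezing or follow thawing, so shorter storage is no assured cure.

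Scrapings can leave LAT4 too degraded to blot. Choose villi, which take longer but give usable protein and still show daily phosphorylation changes.

1. Work at 0–4°C in calcium- and magnesium-free PBS, adding protease and phosphatase inhibitors at collection and lysis.
2. Open the segment, wipe off mucus, and wash 1–2 cm pieces three times in 20 mL.
3. Rotate for 30 minutes with 2 mM EDTA, then discard the liquid.
4. Release villi by inversion in fresh PBS, pellet and rinse them, and only then lyse.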